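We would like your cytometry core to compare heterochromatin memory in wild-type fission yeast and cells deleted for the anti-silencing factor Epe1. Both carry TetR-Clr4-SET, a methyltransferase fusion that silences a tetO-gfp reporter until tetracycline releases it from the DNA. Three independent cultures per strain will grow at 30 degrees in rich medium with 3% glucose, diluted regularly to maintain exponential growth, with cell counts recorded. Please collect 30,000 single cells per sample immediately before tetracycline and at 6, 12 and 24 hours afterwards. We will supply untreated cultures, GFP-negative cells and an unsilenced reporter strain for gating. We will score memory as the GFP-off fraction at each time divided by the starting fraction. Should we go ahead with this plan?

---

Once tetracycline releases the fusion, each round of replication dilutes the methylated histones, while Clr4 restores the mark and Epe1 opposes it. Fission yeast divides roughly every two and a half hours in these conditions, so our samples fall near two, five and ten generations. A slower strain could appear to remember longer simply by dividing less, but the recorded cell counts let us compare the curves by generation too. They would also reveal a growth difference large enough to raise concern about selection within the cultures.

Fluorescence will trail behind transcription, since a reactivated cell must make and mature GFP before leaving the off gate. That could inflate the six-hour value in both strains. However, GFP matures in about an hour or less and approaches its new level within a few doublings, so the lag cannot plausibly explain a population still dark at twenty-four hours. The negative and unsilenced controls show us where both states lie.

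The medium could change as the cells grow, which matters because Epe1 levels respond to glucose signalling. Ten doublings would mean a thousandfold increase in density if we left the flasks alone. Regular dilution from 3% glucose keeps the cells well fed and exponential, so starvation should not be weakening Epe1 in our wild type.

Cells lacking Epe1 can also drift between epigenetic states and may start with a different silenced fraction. Would that undermine our ratio? Division rescales the numbers, but it cannot make weakly silenced chromatin equivalent to a fully established domain, so the strains need to begin in similar states. Here we have good reason to expect that they will. Both have the methyltransferase tethered directly at the reporter until tetracycline arrives, both are well supplied with glucose, and the deletion removes a factor that opposes silencing. Each should therefore start with nearly all its cells off, and the samples taken before tetracycline will display that directly. Untreated cultures reveal any drift during the run, while three independent cultures expose variation within each strain. With 30,000 cells, the counting error on a measured fraction is at most about 0.3 percentage points, far below a meaningful difference.

We should go ahead as planned. With both strains starting silenced and their growth recorded, we can be confident that a sustained difference in the retained off fraction reflects how well they maintain heterochromatin after release.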